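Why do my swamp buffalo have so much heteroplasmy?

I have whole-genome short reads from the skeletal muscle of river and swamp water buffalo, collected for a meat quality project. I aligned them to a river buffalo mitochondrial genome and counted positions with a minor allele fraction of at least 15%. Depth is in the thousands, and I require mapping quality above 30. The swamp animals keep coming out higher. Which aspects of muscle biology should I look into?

Your reference is a river sequence, and swamp buffalo typically carry a deeply divergent maternal lineage. The lineage farther from the reference can gain many false mixed sites, even with your depth and filters. One untested explanation is that genuine reads drop out in divergent stretches, giving nuclear copies a larger share.

Before turning to physiology, recount each animal against its own lineage.

1. Assign lineages from a coding-region tree, keeping the high scorers.
2. Pick a complete sequence near each lineage's root, without gaps, nonsense variants, clustered reversions or many private mutations.
3. Align every buffalo to both sequences separately, with identical settings.
4. Within each lineage, compare mixed and missing coding sites between references using a rank test. If both lineages do worse on the other's sequence, you have evidence of reference bias.
5. Compare river with swamp using only matched alignments, reporting results with and without any excluded outliers.

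If the gap closes, it was probably an artifact. That would not prove true heteroplasmy equal, and surviving calls could still be nuclear copies or contamination.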